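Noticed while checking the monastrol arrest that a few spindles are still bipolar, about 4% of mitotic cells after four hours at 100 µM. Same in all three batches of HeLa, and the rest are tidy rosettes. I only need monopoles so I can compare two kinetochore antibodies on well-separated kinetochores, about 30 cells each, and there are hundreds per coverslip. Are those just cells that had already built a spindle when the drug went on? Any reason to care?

Yes, most likely, and there's no reason to care for your purpose. Eg5 is needed to separate the poles, but an established bipolar spindle in HeLa cells can often hold up without it, helped by Kif15 and its kinetochore fibres. The odd cell may also separate its poles despite the drug. About 96% monopoles at 100 µM, consistent across three batches, is a good arrest, so skip the bipolar cells and carry on with the slides you have.

For the antibody comparison, I'd do the following:

1. Choose rosettes using the DNA channel before looking at the antibody signal, so you don't favour bright cells. Those lying face on usually have the best separated kinetochores.
2. Co-stain with a reference such as CREST or CENP-C, provided the host species allow it, so you can find kinetochores independently of the antibody being tested.
3. Take stacks at 0.2 to 0.3 µm steps without saturating, keeping the settings fixed if both antibodies use the same secondary.
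4. Measure 10 to 20 isolated kinetochores per cell, subtract local background and average within each cell. Thirty cells per antibody is plenty, and signal over background is a fairer comparison than raw brightness.

If your target depends on attachment, as Mad2 does, expect real variation within each rosette, because monopoles contain both attached and unattached kinetochores. In that case, a coverslip treated with about 3 µM nocodazole will give you a stronger, more uniform signal.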